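Droplets gather inside sealed wells housing fruit flies. With weekly plate changes, some strains die early, probably through accidents with the water, while another lives normally. The housing can thus pass for a genetic difference in ageing.

Gene-finding programs learn from genes supplied with surrounding DNA. For unknown reasons, the customary long margin lowers one program's accuracy while barely affecting another's. In both cases, identical treatment imposes unequal handicaps.

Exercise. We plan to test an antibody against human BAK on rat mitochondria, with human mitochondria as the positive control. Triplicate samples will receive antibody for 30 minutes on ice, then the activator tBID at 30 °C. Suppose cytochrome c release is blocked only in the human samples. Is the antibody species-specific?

Solution. Different proteins are sharing conditions established for just one, so the other may be working far from its best. Rat BAK matches the vulnerable strain or program, and ice matches the weekly change or long margin. If binding is slow, irreversible release will begin first, and a useful antibody will be rejected.

This happens with one antibody on mouse BAK, possibly because a loop obstructs binding. For rat it is only a suspicion, and the result is inconclusive.

Repeat with both species, giving 0.1 mg/mL antibody 30 minutes on ice or at 30 °C before tBID. Include warmed controls lacking tBID, with and without antibody. If cold was responsible, warming should improve both inhibition and binding on a native gel.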